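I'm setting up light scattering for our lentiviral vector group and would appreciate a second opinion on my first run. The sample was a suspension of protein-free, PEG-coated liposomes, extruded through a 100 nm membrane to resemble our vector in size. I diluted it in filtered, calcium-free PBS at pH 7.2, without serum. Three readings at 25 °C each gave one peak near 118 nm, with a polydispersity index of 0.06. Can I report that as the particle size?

Yes, you can. The case that calls for more work is purified VSV-G lentiviral vector in this same buffer. With little serum protein per virion, it can form clusters near 400-500 nm, apparently through its envelope glycans, although that mechanism is uncertain. Raising the serum-to-virus ratio disperses those clusters and helps identify them.

Your cuvette contains PEG-coated liposomes with no viral envelope protein. They do not rely on serum to stay apart, and your narrow, repeatable peak fits the way they were made. Adding serum would only introduce background scattering.

Finish the measurement as usual. Confirm that the software used the viscosity and refractive index of PBS at 25 °C. Check that the buffer scatters far less than the sample and that the correlation curves decay smoothly to a flat baseline. Then report the mean Z-average diameter, its standard deviation across the three readings and the polydispersity index, together with the buffer and temperature. A hydrodynamic diameter slightly above the membrane's nominal pore size is ordinary for extruded liposomes.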